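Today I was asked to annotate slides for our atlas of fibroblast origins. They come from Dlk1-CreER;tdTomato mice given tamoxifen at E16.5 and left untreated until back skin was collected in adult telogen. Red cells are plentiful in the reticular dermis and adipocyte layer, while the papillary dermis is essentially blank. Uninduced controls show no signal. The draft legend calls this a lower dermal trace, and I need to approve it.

Is there any reason to doubt the usual layer assignment? There would be with Lrig1-CreER, where efficient E16.5 induction reaches beyond the upper dermis into reticular fibroblasts and occasional Sca1+ cells among the fat. These mice carry Dlk1-CreER, however, whose label is expected to remain in the lower dermis of adult telogen skin. That matches the slides, and the controls are clean. I will report the red fraction of PDGFRα+ cells in each compartment for each mouse and approve the legend as written.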